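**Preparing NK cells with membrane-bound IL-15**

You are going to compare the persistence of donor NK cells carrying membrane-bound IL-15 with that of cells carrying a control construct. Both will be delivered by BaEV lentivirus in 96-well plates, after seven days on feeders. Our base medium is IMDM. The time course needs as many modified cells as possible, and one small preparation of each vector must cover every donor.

The detail to notice is the medium: at its usual viscosity of about 0.8 centipoise (cP), it makes poor use of scarce vector.

1. **Thicken it to 3 cP with methylcellulose.** Transduction rises some five- to eightfold without detectable toxicity, whereas quintupling the vector merely doubles it, roughly.
2. **Measure out the polymer accurately.** Overshooting loses benefit. Find the published percentage for the 56 kDa grade, and add 3% stock in IMDM at final volume × percentage / 3, counting all liquids.
3. **Plate 100,000 cells in 200 µL total, with vector and 100 U/mL IL-2.** Omit enhancers, which contribute nothing further.
4. **Titre each construct on NK cells.** HEK293T values tend to underestimate BaEV vectors. On the first run, include unthickened wells at a matched, non-saturating dose to see how much vector you can save.
5. **Wash with warm medium at 24 hours and restart expansion.** Waiting until 48 hours brings no advantage.
6. **Count viable modified cells on day nine.** Early expression runs high, so use this count as your persistence baseline.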